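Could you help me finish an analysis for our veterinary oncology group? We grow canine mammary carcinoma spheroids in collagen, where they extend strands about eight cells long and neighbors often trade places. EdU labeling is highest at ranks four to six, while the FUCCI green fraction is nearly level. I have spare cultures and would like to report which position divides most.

Those neighbors trading places matter. If G2 cells preferentially advance, leaders could divide most despite little EdU, and FUCCI would conceal this by combining S with G2.

Identify G2 cells as having cytoplasmic cyclin B1 without phospho-histone H3, then divide their fraction by the EdU fraction at each rank. A tipward increase suggests drift. Also vary pulses from 15 to 120 minutes, fixing immediately, and see whether older, EdU-negative G2 cells sit farther forward. Findings elsewhere are mixed, so verify your answer with live counts of divisions per cell-hour.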